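**When a protein balance will not close**

Substances that travel together in a separation are recorded as one, and the familiar one usually gets the credit.

An amyloid antibody can light up a 55 kDa band in mice carrying mutant human tau but no human amyloid precursor, possibly by binding tau. In mice carrying both, that band could be added to the tally for a 56 kDa amyloid assembly.

Extracts of Trichoderma fungi can give a chromatography spot level with the plant hormone auxin. Yet it stains the wrong colour and weakens when the hormone's precursor is supplied. Each impostor is betrayed by behaviour that makes no sense for the real substance.

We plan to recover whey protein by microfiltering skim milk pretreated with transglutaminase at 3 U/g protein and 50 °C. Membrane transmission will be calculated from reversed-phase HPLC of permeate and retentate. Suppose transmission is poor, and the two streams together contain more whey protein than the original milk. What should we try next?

These concentrations rest on retention time, so anything eluting alongside is included. The surplus is our impossible band, since the enzyme cannot create whey protein. Extra retentate signal would understate transmission and could condemn a good membrane.

Treated milk can give larger whey peaks despite losing monomers, probably because cross-linked products lie beneath them. Another HPLC method may mislead too, so change the separation principle.

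1. Run both streams and heated, enzyme-free milk on non-reducing 4–20% SDS-PAGE with standards.
2. Precipitate aliquots at pH 4.6, filter at 0.45 µm and measure Dumas nitrogen.
3. Correct for dilution and non-protein nitrogen, multiply by 6.38, and divide permeate by retentate concentration.
4. Check the filtrates on a gel, since acid-soluble cross-linked material would also count.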